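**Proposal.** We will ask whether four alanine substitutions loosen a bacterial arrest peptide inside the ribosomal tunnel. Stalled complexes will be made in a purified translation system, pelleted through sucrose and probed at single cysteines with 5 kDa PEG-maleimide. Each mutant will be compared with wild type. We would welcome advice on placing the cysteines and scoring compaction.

**Review.** You will be comparing different molecules on a readout that need not have the same range for each. Any side trait that moves a score can masquerade as the property being studied. Vision researchers meet this when one sorting rule seems easier than another, probably just because barely visible items share an answer and can be guessed.

Your side trait is how far labelling goes when the cysteine is already outside the ribosome. For this peptide, that is 40–50% in compact wild type but about 25% in extended variants, possibly through shielding outside the tunnel. A loosened mutant could therefore label less and be reported as tighter.

Please score compaction by where labelling drops from each construct's own plateau. Scan from 45 residues to 20 from the peptidyl transferase centre in steps of five, expecting 25 and 30 to discriminate best. Report the interval where labelling passes half its plateau, and call a mutant looser only if fewer residues are protected.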